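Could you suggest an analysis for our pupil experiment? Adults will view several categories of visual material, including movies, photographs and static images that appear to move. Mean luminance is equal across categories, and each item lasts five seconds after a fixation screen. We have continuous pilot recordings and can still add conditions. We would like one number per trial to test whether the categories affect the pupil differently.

Use mean diameter across the entire five seconds minus the prestimulus baseline. Resist the convention of cutting the opening second or two as light reflex. Category differences can emerge 350-500 ms after onset, including a passing constriction to illusions. Cutting it inflates their score and can leave the impression that the pupil merely widened.

One number will understate a brief event, so register two supplements. Report separate means before and after two seconds, and estimate b in diameter = a + b × time at approximately 400-650 ms. Compare b between categories within participants, reading negative values as constriction. The evidence for this timing is narrow, and bright onsets may behave differently, so confirm it with your pilot recordings. Present whole time courses, with the conclusion both including and excluding the first second.

Since you can add conditions, give every illusion a motionless-looking counterpart of similar luminance, colour, shape, contrast and spatial frequency. Obtain motion ratings after recording, then compare viewers who experienced the same image differently, checking that they fixated equally well. Claim a perceptual contribution only if those checks support it.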